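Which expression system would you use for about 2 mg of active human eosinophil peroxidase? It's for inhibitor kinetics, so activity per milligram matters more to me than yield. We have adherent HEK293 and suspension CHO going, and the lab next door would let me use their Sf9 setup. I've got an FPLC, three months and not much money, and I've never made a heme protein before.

I'd use a stable pool of your suspension CHO, since CHO makes active myeloperoxidase, a close relative, and scales cheaply. HEK293 is the fallback, while Sf9 risks poor heme incorporation. Price native enzyme first, though, as 100 µg can cover hundreds of assays.

Keep the propeptide, add a C-terminal His tag, and check activity transiently while selecting. Compare 5 µM hemin with 0.5 mM 5-aminolevulinic acid, then budget for 2 to 5 litres. Purify by cation exchange and nickel, avoiding azide and keeping salt in the purified enzyme to limit sticking.

Pool fractions by specific activity and A413/A280, aiming towards 0.9, and normalise kinetics to heme. Peroxide in medium inactivates secreted myeloperoxidase and might affect your enzyme, so if specific activity is low, test culturing with 0.5 µM catalase, purifying it away before assaying. Processing may be incomplete, so confirm key inhibitors on native enzyme, and switch to it if you have no activity by week six.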